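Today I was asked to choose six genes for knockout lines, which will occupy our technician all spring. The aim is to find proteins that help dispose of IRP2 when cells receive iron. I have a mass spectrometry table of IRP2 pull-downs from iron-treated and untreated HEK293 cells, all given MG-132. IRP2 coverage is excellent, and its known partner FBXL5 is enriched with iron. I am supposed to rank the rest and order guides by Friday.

My ranking can only include proteins that stayed bound while the proteasome was blocked. That treatment can weaken a real association while boosting the bait and another partner, so FBXL5 does not tell me the table is complete. Having the drug in both samples is no safeguard either, because it could flatten an iron response. We might spend the spring without the most useful knockout.

Before I commit all six slots, I need to do the following.

1. I will run an iron time course without MG-132, blot the precipitates for IRP2 and available partners, and pick an early harvest with detectable binding.
2. I will repeat the pull-down with and without iron, each with and without drug, scaling up cells to offset bait loss. If we can fund only two conditions, both will be drug-free.
3. I will subtract control pull-down background, divide by recovered IRP2, and rank iron-dependent changes.

Support for this concern is narrow, and IRP2 may be unaffected. The paired samples will tell me. Friday's list stays provisional, with no gene excluded merely for being absent.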